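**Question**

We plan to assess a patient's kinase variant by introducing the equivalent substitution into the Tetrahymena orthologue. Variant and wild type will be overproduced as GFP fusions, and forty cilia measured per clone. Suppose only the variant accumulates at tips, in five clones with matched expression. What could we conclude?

**Model answer**

The variant is observed in just one labelled form. Labels can alter binding without disturbing routine controls. Mass-tagged phosphopeptides, for example, can escape capture columns while purity and sample ratios remain normal.

Here GFP is the label, and consistent clones provide the reassurance. GFP might retain a locally concentrated variant, possibly by self-association, so we could wrongly attribute a trafficking defect to the patient's protein.

We could conclude only that this fusion accumulates. Tag-induced localisation can be specific to a mutant, and is therefore not controlled by tagged wild type, equal expression or replication. Rebuild both alleles with an unrelated monomeric tag such as mCherry, keeping promoter, linker and position. Confirm wild-type activity and compare all four at similar expression. Persistence would justify studying trafficking, while disappearance would indicate a likely artifact.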